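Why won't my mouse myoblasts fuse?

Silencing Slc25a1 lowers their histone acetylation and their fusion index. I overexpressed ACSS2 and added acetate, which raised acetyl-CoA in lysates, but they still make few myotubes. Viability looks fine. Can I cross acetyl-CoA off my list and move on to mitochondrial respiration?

Not yet. Lysates cannot show whether acetate-derived acetyl-CoA does the job of the citrate-derived supply. In airway progenitors, that workaround can even worsen differentiation. Substitution varies by cell type, so test it in muscle.

Give citrate back, expressing SLC13A5 if your cells lack an importer. Include a transporter-only control, verify increased intracellular citrate, and score fusion and myogenin promoter acetylation. Even partial recovery, together with a matching Acly knockdown defect, supports a need for citrate-derived acetyl-CoA. Also try ACSS2 and acetate, singly and together, in control and silenced cells to detect harm.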